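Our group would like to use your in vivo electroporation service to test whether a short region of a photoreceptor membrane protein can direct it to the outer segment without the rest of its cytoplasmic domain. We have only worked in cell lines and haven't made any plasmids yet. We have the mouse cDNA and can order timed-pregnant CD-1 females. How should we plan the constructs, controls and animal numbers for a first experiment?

I'd start with four constructs: the full-length protein, a version lacking the cytoplasmic domain, that deletion with your short region added back, and the same add-back with the region mutated or scrambled. Give all four the same tag, away from the candidate region, and preserve its orientation and any free C terminus. In all three truncated constructs, keep the first native lysines or arginines on the cytoplasmic side of the transmembrane helix. They help anchor it, so cutting flush may trap the protein in the ER and make a working signal look inactive. Not every protein will need them, but check this junction before concluding that a retained add-back needs more of the domain.

To show that the region works independently, also fuse it to a neutral membrane reporter and compare with the reporter alone. Untargeted membrane proteins often leak into outer segments, so measure enrichment relative to the inner segment, cell body and synapse.

Use a rhodopsin promoter, since neonatal electroporation mainly reaches rods, and include a soluble fluorescent marker to identify transfected cells. Prepare sequence-verified, endotoxin-free DNA at about 2 to 5 µg/µl. Check expression in your cell lines first using CMV or CAG versions, as the rod promoter will be essentially silent there.

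Plan subretinal injection at P0 to P1, one eye per pup, and collection around P21, when outer segments are well formed. Allow 8 to 10 pups per construct to obtain at least 3 to 5 usable retinas, counting each animal as one replicate. CD-1 litters average 10 to 12, so four females should cover the core constructs, or six with the reporter pair. Spread constructs across litters, score blind, and confirm animal approval and injection dates before ordering.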